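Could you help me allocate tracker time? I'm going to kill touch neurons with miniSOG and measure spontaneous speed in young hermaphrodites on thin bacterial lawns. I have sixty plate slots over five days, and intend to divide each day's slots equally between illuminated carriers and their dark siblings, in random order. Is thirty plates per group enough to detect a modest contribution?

Day-to-day drift would be most people's concern, but your daily balancing handles it. What strikes me is that every slot goes to a transgenic animal. Replication makes a difference precise, but cannot restore what is lost when the baseline has already moved toward the treated value. Virologists can get beautifully tight replicates showing no benefit from an antiviral coating, simply because the bare steel used for comparison also reduces recoverable virus.

If your dark siblings are similarly affected, sixty plates could buy you a confident underestimate. Worms with miniSOG in their touch neurons can crawl poorly without ever being illuminated. Labs disagree about this, and neither its cause nor its usual size is known.

So spend the first day comparing dark carriers with matched noncarriers and a mec-4 mutant. Keep the food, shield the plates, and allow 30 minutes' settling before recording for 15. If carriers are clearly slow, change lines. Otherwise, use that variability to size the main experiment, retaining lit and dark noncarriers and accounting for plate and day.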